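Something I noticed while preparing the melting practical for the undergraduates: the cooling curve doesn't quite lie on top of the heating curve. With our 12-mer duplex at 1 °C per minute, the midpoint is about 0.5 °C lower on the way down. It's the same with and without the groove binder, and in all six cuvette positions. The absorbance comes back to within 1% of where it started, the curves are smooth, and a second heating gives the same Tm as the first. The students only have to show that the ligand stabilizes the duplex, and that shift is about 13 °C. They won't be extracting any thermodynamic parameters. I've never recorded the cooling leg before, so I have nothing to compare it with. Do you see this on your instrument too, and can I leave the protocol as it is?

Yes, you can leave the protocol as it is. I don't have an instrument of my own to compare, but a gap of about 0.5 °C between heating and cooling is normal at 1 °C per minute.

It is almost certainly thermal lag. The solution trails the block slightly, so the midpoint reads a little high on the way up and a little low on the way down. A delay of just 15 seconds in each direction accounts for your whole difference. Seeing the same gap with and without ligand, and in all six positions, fits that explanation well. The recovered absorbance and repeatable second melt also show that the duplex is reannealing properly, with no meaningful evaporation or degradation.

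For the students, it makes no practical difference. Each heating Tm is probably about 0.25 °C high, and that offset cancels when they subtract one from the other. Even the full gap is tiny beside a 13 °C shift. Just have them compare heating curves recorded at the same rate, and use the same method to pick the midpoint for both samples. They don't need to record the cooling leg.

If you are curious, one run at 0.5 °C per minute should roughly halve the gap, but you don't need it before the class. I'd save the curves you already have for the demonstrators' notes, since they give you a reference for next year and make a good discussion question about whether the instrument is reporting the temperature of the sample or the block.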